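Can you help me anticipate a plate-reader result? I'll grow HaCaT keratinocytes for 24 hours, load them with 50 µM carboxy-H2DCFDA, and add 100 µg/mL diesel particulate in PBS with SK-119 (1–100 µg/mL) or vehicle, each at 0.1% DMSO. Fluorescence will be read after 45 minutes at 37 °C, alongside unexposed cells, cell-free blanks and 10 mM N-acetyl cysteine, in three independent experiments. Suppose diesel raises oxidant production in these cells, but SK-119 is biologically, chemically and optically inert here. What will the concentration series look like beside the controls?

Let's start with what makes the light. The probe enters our keratinocytes, esterases remove its acetates, and oxidation turns it fluorescent. Unexposed cells give us a basal signal, and diesel increases the amount oxidised over 45 minutes. If SK-119 is inert biologically, chemically and optically, it has no way to alter any of those steps.

We might wonder about DMSO, since it scavenges hydroxyl radicals and 0.1% is about 14 mM. However, HaCaT cells generally tolerate that level well, and the probe responds to several oxidation routes, so DMSO is unlikely to erase the diesel response. More decisively, our vehicle and every SK-119 concentration contain the same amount. Any solvent effect shifts them together and cannot create a dose response.

We should also consider the dark particles, which can absorb some excitation and emission light. That could shrink the apparent rise over unexposed cells, and blank subtraction would not correct it. But every diesel well carries the same load, so attenuation affects the height of the series without giving it a slope.

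So we draw a flat line from 1 to 100 µg/mL SK-119, sitting at the diesel-plus-vehicle level, or about 100% of that control with ordinary scatter. We expect unexposed cells below it and cell-free blanks lowest. N-acetyl cysteine, with its pH neutralised as usual, should pull the diesel signal down towards the unexposed level, though not necessarily all the way, showing that the assay can detect the suppression that SK-119 fails to produce.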